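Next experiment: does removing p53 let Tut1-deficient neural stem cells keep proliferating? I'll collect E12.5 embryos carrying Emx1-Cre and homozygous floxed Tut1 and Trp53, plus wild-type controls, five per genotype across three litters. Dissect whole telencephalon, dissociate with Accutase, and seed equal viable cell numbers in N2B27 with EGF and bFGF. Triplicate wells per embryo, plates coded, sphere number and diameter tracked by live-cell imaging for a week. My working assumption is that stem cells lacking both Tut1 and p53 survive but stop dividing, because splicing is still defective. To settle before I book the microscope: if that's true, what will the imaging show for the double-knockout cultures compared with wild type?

My first worry is that some cortical cells could escape Cre and expand. Emx1-Cre is efficient in the cortex by E12.5, though, so I'd expect few escapers, even with four floxed alleles to recombine.

The dissection worries me much more. Emx1-Cre acts in the dorsal telencephalon, but whole telencephalon includes the ganglionic eminences, whose progenitors essentially never express it. They retain Tut1 and p53, make up very roughly half of the starting progenitors, and form spheres readily in EGF and bFGF. Even if every true double knockout arrests, these cells will take over within the week.

So I expect the double-knockout cultures to show plenty of growing spheres, probably fewer than wild type but of near-normal diameter. Arrested cortical cells would remain as single cells or small clumps, or be absorbed into those spheres. This would look like partial rescue by p53 loss even if your assumption is correct. Before booking, I'd switch to dissecting only dorsal cortex in every genotype, ideally with a Cre reporter, and test any resulting spheres for the deleted alleles. I'd also add Tut1-only knockouts to establish what p53 loss changes. Your assumption would then predict viable cells that form few or no expanding spheres.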